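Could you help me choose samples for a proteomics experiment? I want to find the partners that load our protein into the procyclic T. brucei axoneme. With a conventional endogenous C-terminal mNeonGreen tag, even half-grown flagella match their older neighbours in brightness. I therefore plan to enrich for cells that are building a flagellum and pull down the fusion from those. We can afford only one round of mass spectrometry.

Hold the booking until you have checked the loading time with a second construct, because both your sample and your bait depend on it.

A protein that normally joins mature flagella can appear evenly distributed once tagged at its C terminus, and still sit in the axoneme. This may reflect loss of its 3′ untranslated region, which can control expression, or disruption of the very interactions you hope to identify. How often it happens is unknown.

Put mNeonGreen on the N terminus in a fresh line, leaving the downstream region untouched. Image both lines, choosing cells with two kinetoplasts and one nucleus. Subtract background, then divide the signal per micrometre in the posterior, new flagellum by that in the old one. Plot this against new flagellum length.

Should both lines give values around one, proceed with your enrichment. Should only the N-terminal line show brighter old flagella, confirm that pattern by immunofluorescence in wild-type cells. If it holds, use the N-terminal fusion as bait and include stages after flagellar growth has finished.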